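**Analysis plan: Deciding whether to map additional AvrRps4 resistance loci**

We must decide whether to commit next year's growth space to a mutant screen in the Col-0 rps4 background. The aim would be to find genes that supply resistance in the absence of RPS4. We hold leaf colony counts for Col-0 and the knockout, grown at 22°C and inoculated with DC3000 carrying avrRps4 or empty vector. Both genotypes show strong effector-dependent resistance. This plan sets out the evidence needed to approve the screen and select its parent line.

**Rationale.** The existing counts show only that RPS4 is not detectably required at 22°C. Reading them as fixed redundancy could launch a screen whose parent turns susceptible on any slightly warm shelf. Columbia's remaining resistance can disappear by 24°C, and it depends partly on the accession-specific gene SNC1. Because findings differ between laboratories, we will establish this behavior locally before deciding.

**Primary experiment.** Both genotypes will be raised and challenged at 22°C and at 24°C, with continuous canopy temperature records. We will match humidity at 70% and lighting at 90–140 µmol photons/m²/s for eight hours daily. Four-week-old plants will receive either strain at 5×10⁴ CFU/mL and be sampled on days 0, 2 and 4. The whole experiment will be repeated with independent sowings.

**Estimates.** For each genotype, day and temperature, P is the mean log10 empty-vector count minus the mean log10 avrRps4 count. The nonredundant contribution of RPS4 is C = P(Col-0) − P(knockout). We will report C with its confidence interval, accession and temperature, and will not pool temperatures.

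**Validity.** Runs without protection in Col-0 will be investigated for overheating or assay failure. Depressed empty-vector counts in a mutant will be flagged as elevated basal defense.

**Decision rules.**

1. If C is near zero at 22°C but large at 24°C, we will use the 24°C estimate to describe RPS4's role and postpone the screen. We will then compare Col-0, rps4, an snc1 null and the double mutant at both temperatures, with an equivalent set for RPS4B.
2. If useful protection remains unexplained, we will screen at a tightly controlled 22°C in a parent lacking the confirmed backups. A role for SNC1 will not be taken as proof that it recognizes AvrRps4.
3. If both original genotypes remain equally protected at 24°C, we will test slightly warmer. Only if the knockout stays protected wherever wild type does will the screen proceed as proposed.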